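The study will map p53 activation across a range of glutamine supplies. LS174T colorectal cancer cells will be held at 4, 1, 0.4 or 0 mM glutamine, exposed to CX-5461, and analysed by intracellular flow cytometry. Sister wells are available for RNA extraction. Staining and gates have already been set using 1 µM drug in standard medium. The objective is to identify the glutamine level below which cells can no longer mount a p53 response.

Design. Drug concentration will be varied at every glutamine level. When glutamine is scarce, 1 µM can fail to reduce pre-rRNA at all, and p53 stays low although uL5 and uL18 are still being made. Around 10 µM can reinstate both effects. A threshold obtained at 1 µM alone could thus mark where that dose stops working, in cells that remain able to respond.

Treatment. Following about 16 hours of preconditioning, each medium will receive vehicle, 1, 3 or 10 µM CX-5461 for 8 hours. An MDM2 inhibitor will provide the positive control. Collection will avoid any return to complete medium.

Primary analysis. Median p53 fluorescence will be paired with sister-well RT-qPCR for the 5′ external transcribed spacer. Both will be expressed as ratios to vehicle at the same glutamine level. The effective dose will be the smallest that decreases pre-rRNA and increases p53 beyond replicate variation.

Classification. Conditions with neither change will be recorded as suspected ineffective dosing and will not count as pathway failure. Only conditions showing depletion without induction will be examined for a downstream block.

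Transcription. Nascent RNA labelling will verify inhibition, since a longer-lived precursor can mask reduced synthesis. Stability will be estimated from samples taken over one hour in 20 µM actinomycin D. Regression of ln(abundance) on time will give slope −k and half-life ln(2)/k.

Attribution. Topoisomerase II is a second target of CX-5461, so the panel will include γH2AX. Attributing induction to nucleolar stress will require its loss after uL5/uL18 knockdown and agreement with BMH-21, titrated independently.

Scope. The top dose is a starting point with limited support, and no fixed tenfold potency shift is assumed. A switch to dialysed serum will require a new titration. The design will not establish why sensitivity changes.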